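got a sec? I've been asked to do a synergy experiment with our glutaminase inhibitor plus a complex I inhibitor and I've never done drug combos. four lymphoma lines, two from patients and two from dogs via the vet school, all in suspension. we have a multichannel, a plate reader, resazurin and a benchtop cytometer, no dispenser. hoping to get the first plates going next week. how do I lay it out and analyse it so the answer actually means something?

I'd run a 6 by 6 dose matrix for each line, but spend next week on single-drug curves and seeding density, since those determine whether the matrix works. Try eight or nine threefold dilutions over 72 hours, and 5,000 to 40,000 cells per well, choosing a density that keeps controls growing throughout. Use the same medium for all four lines, with fresh glutamine and fixed glucose and pyruvate, because these strongly affect both drugs.

Don't assume human doses of the complex I inhibitor transfer. Some, such as BAY 87-2243, can need far more in mouse cells, possibly through binding site differences. Dogs may or may not differ, so extend the pilot to about 20 µM if soluble. Slower growth doesn't prove full blockade, so borrow a respirometer if you can and find the lowest dose abolishing FCCP-stimulated respiration in each line. Inhibition of complex I knockouts at that dose would indicate off-target activity.

For the matrix, use zero plus five doses of each drug, spanning roughly 10 to 70 percent inhibition in that line. If one does little alone, span its on-target range in that line. Put the matrix in the inner 60 wells, use the spare wells for extra vehicle, cell-free blanks and a kill control, and fill the perimeter with PBS. Prepare each drug at 4x, then multichannel 25 µL of one across rows and 25 µL of the other down columns, and add 50 µL of cells. Match DMSO everywhere, ideally at 0.2 percent or less. Run duplicate plates on three separate days.

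The main trap is resazurin, which measures reducing activity that both drugs can alter without killing cells. In the pilot, compare it with fixed-volume or bead-based live counts on the cytometer, using a viability dye and including a few combination wells. If they disagree, use the cytometer, with a 4 by 4 matrix if necessary. A day-zero count helps separate arrest from killing.

Subtract blanks, normalise to each plate's vehicle, and analyse each repeat in SynergyFinder. Choose Bliss beforehand as your main model: if each drug leaves 60 percent viable, it predicts 36 percent together, and less suggests synergy. Check against HSA, which asks whether the combination beats the better single drug. I'd believe scores above about 10 across neighbouring doses in all three repeats, confirmed by annexin V or counts. Report each line separately, since two per species can't establish a species difference.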